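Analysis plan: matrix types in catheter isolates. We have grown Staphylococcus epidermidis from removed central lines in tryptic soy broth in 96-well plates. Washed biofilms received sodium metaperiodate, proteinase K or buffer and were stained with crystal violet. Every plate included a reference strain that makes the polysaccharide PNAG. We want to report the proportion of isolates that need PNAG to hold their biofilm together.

The natural first step is to count periodate-sensitive isolates, but periodate can leave PNAG-dependent biofilms intact even when the reference detaches. Protease sensitivity cannot exclude PNAG either, because a biofilm can need both components.

We will therefore treat fresh wells with the PNAG-cleaving enzyme dispersin B (20 µg/ml, 30 minutes, 30°C). Isolates that detach reproducibly relative to buffer will count as PNAG-dependent, and as mixed if proteinase K also works. Periodate resistance varies between labs, and some see none, so we will check ours with parallel periodate wells.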